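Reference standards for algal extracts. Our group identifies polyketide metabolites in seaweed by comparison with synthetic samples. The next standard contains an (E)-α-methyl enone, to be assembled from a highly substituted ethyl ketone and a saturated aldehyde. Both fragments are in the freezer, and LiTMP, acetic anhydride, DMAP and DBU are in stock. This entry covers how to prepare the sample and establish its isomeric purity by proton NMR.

Protect the standard's geometry during deprotonation. Although E is the more stable alkene, the closing elimination does not guarantee it.

1. Treat the ketone (0.05 M in THF) with 2 equivalents of LiTMP for 30 minutes at −78 °C, then 20 minutes at an internal −50 °C. This limit matters most, because exceeding −30 °C can mean about 25% Z two reactions later.
2. Add 1.5 equivalents of aldehyde at −78 °C. After 2 hours, quench with bicarbonate and chromatograph, keeping the diastereomers together because cold-formed adducts need no separation.
3. Create the leaving group with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF for 30 minutes at 0 °C. Quench with pH 7 buffer and purify.
4. Eliminate with DBU (35 equivalents) in THF overnight at room temperature, then quench likewise.
5. Integrate the β-vinyl signals before purifying. Verify E, near δ 6.6, by an α-methyl to γ-proton NOE, since shifts alone are only suggestive.

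Precedent is narrow, so rehearse the whole sequence on a little of each new ketone.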